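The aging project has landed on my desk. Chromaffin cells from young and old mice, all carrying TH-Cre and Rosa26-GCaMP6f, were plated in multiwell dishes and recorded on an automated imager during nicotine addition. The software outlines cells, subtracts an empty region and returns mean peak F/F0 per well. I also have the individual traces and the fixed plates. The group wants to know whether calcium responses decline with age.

Before trusting well averages, I need to know how bright their cells were at rest. TH-Cre can leave some chromaffin cells barely fluorescent, Rosa26 notwithstanding, and their ratios can be around sevenfold lower. A different share of those cells between animals could pass for aging.

The likely reason is that an empty region cannot account for cellular autofluorescence, A. With resting indicator signal G and true fold change R, the software would report 1 + (R − 1) × G/(G + A). That approaches R only when G far exceeds A.

1. I will confirm that acquisition settings match, then graph every cell's peak ratio against its background-subtracted baseline, marked by mouse. This is the decisive check.
2. I will examine time to peak, half-width, noise and bleaching. Faint, noisy, bleaching cells with preserved kinetics point toward scarce indicator. Bright cells with low ratios point toward raised resting calcium. Matching baselines or changed kinetics would send me after physiological causes.
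3. I will stain the plates for GFP and tyrosine hydroxylase to assess expression and identity. Reporter-negative cells can give me an estimate of A. An ionomycin F0/Fmax measurement would not settle things alone, since A biases that too.
4. I will classify cells by baseline brightness and give counts, amplitudes and kinetics for each class, comparing ages at similar brightness. The labels will be high and low basal GCaMP fluorescence. I won't pool their amplitudes or translate the dim cells' ratios into reduced calcium entry.
5. For the next cohort, I will propose Sox10-Cre, which labels chromaffin cells more consistently, and inspect several animals before committing. It also targets glia, so any slice work will need identity checks.

The evidence tying dimness to small ratios is thin, the autofluorescence account is untested, and the cause of the unevenness is unknown. My own plot and staining must show how much it matters here.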